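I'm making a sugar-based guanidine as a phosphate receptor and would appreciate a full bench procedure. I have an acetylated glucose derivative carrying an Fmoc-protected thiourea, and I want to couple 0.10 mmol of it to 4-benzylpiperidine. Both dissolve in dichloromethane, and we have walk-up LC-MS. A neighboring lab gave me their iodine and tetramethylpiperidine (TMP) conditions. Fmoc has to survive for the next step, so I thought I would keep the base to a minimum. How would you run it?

Leave out TMP altogether and use plenty of N-ethylmorpholine (NEM). The reaction passes through a carbodiimide, and your piperidine is a secondary amine. With that class of partner, TMP attacks the intermediate as well, despite its crowded nitrogen, so expect its adducts to be the chief side products. Minimizing TMP keeps the rival in the flask. NEM is a mild tertiary amine that cannot be incorporated as a stable guanidine, and a large excess gives more product while preserving Fmoc.

Support for this comes from morpholino couplings, so your pair needs a pilot. Treat the amounts, times and wash below as starting points.

1. Run scaled-down versions of the following steps with about 5, 10 and 20 equivalents of NEM. Compare product against an internal standard, and adopt the loading where the yield levels off.
2. For the full batch, dissolve 0.11 mmol of your piperidine in 2–4 mL of dry dichloromethane. Keep to this slight excess, since unhindered piperidines can themselves remove Fmoc.
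3. Add 0.12 mmol (30 mg) of iodine.
4. Add your chosen amount of NEM. Ten to twenty equivalents is 1–2 mmol, or 127–253 µL.
5. Add the 0.10 mmol of thiourea last.
6. Stir at room temperature. Sample at 15, 30 and 60 minutes, and carry on until no thiourea remains.
7. Verify the product by mass, because the thiourea also disappears in side reactions. If T and A are the neutral masses of the thiourea and amine, you want T + A − 33.99 Da. A species at T − 15.98 Da is the urea and calls for drier conditions. A drop of 222.07 Da indicates Fmoc loss. In any batch made with your neighbors' recipe, also look for the TMP adduct at T + 107.16 Da.
8. Strip the solvent, extract with ethyl acetate and wash with aqueous thiosulfate. Then concentrate and purify the protected guanidine.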